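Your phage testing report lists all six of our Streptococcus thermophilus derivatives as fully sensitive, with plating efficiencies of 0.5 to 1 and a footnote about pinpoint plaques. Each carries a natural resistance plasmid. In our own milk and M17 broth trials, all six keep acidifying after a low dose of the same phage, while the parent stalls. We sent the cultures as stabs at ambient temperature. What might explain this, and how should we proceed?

Both sets of results are probably right, and our report should have said "little or no reduction in plating efficiency", since plaque counts alone can't establish full sensitivity. Pinpoint plaques at near-normal efficiency are typical of resistance that reduces burst size or slows phage development, as some abortive infection systems do. Most phage particles still start a plaque, but the shortfall in progeny compounds with each cycle, so a low dose fails to overtake a liquid culture. If the parent gave normal plaques in the same test, that footnote is good evidence of resistance.

The deciding test is for us to measure phage multiplication on the parent and all six derivatives at your process temperature, using M17 with lactose and 10 mM calcium chloride. We would infect three independent broth cultures of each at an MOI of about 0.001, with a cell-free tube to measure input. We would then sample before the phage plateaus on the parent and titer every supernatant on the parent, so resistance can't act again during counting. Much lower multiplication on the derivatives would confirm resistance, and we would report it beside the plating results.

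Alongside that, we should compare plaque counts and sizes under the same conditions and follow acidification in milk at MOIs of about 0.001, 0.01, 0.1 and 1, with uninfected controls, and titer the phage at the start and end. If the result is unclear, a one-step growth curve will measure burst size and latent period directly.

The next possibility is partial plasmid loss in the stabs or during subculture, since sensitive cells in a lawn can support plaques. Complete loss from all six is unlikely. Assay conditions could also contribute, particularly temperature, as some resistance mechanisms weaken when warmer.

The quickest check for loss is for us to test about 20 colonies from each culture we received by plasmid-specific PCR, while you do the same with your stocks. Please send your primer details, trial protocol and phage lysate. If the plasmids have been lost, send replacements as glycerol stocks on dry ice.

For now, treat the strains as protected against low doses but still able to propagate phage. In production, rotate them, monitor whey titers and consider adding a second mechanism, such as naturally acquired CRISPR immunity, because continued replication gives escape mutants a chance to arise.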